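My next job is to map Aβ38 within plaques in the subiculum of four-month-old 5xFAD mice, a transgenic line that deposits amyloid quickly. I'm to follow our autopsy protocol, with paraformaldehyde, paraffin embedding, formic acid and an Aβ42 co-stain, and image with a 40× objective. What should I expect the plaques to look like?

I'm borrowing a method from material that developed over years and applying it to material that developed in weeks. A treatment that the old structure withstands might disturb the young one, leaving me with a picture of the damage.

Something like this may explain APP knock-in mice, where paraformaldehyde plus formic acid leaves Aβ38 smeared or invisible while Aβ42 barely changes. I therefore suspect I'll see clear cores with hazy or missing Aβ38, which I could misread as its real distribution. But the explanation is unproven, and 5xFAD is a different model.

Bouin's fluid gives solid plaques in the knock-ins, so I'll pilot it. I'll perfuse a few mice with PBS and immediately fix opposite hemispheres in Bouin's and paraformaldehyde for one day. Both get four minutes in 98% formic acid and the same exposure. If Aβ38 is stronger or more compact after Bouin's, I'll do the mapping with that.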